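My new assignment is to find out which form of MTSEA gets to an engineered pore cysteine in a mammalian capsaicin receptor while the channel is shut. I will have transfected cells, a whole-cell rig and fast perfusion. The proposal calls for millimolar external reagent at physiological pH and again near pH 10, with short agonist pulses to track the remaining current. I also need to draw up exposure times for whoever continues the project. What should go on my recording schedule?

I should put a dilution at constant pH ahead of everything else. At cysteine 679 in closed rat TRPV1, modification tracks charged MTSEA, yet bringing 2 mM reagent from pH 7.4 to around 10 lowers that form at least tenfold and slows modification just twofold. The reaction is probably close to saturation. Simple proportionality would overestimate the slowing severalfold and point me away from the right species.

First I need clean time constants. I will dissolve MTSEA immediately before use and put 40 mM L-cysteine in each day's new pipette solution to catch reagent crossing the membrane. Interleaved reagent-free sweeps will let me correct for rundown, and measuring inhibition after washout will exclude reversible block.

Then comes the measurement that matters most, the time constant τ at 2 and 0.1 mM, both at pH 7.4. A roughly twentyfold increase permits ordinary scaling across that range at that pH. With a much smaller increase, I will plot τ against 1/C, where C is active concentration, and leave the intercept free. The relation τ ≈ τmin × (1 + K/C) may describe the data. The intercept gives τmin, and slope over intercept gives K. I will write down its prediction for 0.4 mM before recording at that dose.

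For the species question, one option is to repeat 2 and 0.1 mM near pH 10. The charged fraction is 1/(1 + 10^(pH − 8.5)), and the remainder is neutral. I must put a meter in the final solution, because the charged form falls tenfold by pH 9.5 and thirtyfold by 10.0. I will plot τ against the inverse concentration of each form and favor whichever explains the trend better.

Any later comparison with open channels will require diluting until both rates respond and confirming that their ratio stays steady.

If the fit is needed and gets 0.4 mM right, I will build the exposure table from it. If it misses, I will restrict the table to doses where rate is proportional to concentration.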